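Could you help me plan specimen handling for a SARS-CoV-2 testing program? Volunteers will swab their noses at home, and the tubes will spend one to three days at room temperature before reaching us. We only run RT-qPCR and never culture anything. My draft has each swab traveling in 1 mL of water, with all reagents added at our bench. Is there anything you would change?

Nasal fluid carries RNases that can destroy viral RNA during the journey, so protection must begin at collection. Send out tubes already containing 1 mL of nuclease-free water with 0.4 mg/mL proteinase K. Although dilute and unbuffered, the enzyme keeps for about two weeks at room temperature. Process swabs within three days, heating each unopened tube for 30 minutes at 37°C and then 30 minutes at 75°C. Treat samples as infectious until you have validated that inactivation. The stability evidence is limited, so check paired patient swabs before reporting results.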